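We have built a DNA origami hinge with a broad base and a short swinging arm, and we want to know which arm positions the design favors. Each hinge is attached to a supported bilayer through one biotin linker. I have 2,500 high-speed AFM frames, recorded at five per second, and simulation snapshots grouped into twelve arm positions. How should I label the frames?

Your tethered hinges can shift between scan lines, leaving jagged outlines. Static templates chase those edges and can select the wrong arm position, even with a calibrated tip and limited tilt.

Instead, render your snapshots line by line, randomly perturbing position and orientation for each line until the images cover your frames' raggedness. Train a network to predict the state and recover the undistorted image. Classify each real frame, then fit only that state's orientation to the denoised version. Treat this as unproven for origami, and test it on distorted images from held-out simulations.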